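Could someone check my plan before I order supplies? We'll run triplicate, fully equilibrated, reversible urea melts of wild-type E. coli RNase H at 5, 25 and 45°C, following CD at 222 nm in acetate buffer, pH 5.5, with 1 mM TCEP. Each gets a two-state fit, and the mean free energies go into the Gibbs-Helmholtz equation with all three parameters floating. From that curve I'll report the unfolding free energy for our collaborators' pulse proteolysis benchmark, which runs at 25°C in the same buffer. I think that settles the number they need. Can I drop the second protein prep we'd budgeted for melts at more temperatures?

Three temperatures and three floating parameters leave no residual degrees of freedom, so the Gibbs-Helmholtz curve will pass through the three means without testing the model. That would worry me if the goal were the heat capacity change, the enthalpy or an extrapolated melting temperature. The requested number, however, is the free energy at 25°C, which is measured directly. The curve will simply return that mean, and errors at 5 or 45°C cannot pull it away.

So what matters is whether the melts at 25°C are sound. The analysis assumes reversible equilibrium between two populated states. E. coli RNase H does form a folding intermediate, but for the wild type at pH 5.5 it is sparsely populated at equilibrium, and a two-state treatment is appropriate. Equilibration and reversibility are already specified. The protein has ample helix for CD at 222 nm, TCEP keeps its free cysteines reduced, and acetate changes pH very little with temperature.

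Linear extrapolation to zero urea carries some uncertainty, but extra temperatures would not remove that assumption, and a pulse proteolysis analysis in urea shares it. The collaborators are also using the same buffer and temperature, so no correction between conditions is needed.

I am confident that you can drop the second prep and go ahead as planned. Report the 25°C value with the uncertainty from its triplicate melts.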